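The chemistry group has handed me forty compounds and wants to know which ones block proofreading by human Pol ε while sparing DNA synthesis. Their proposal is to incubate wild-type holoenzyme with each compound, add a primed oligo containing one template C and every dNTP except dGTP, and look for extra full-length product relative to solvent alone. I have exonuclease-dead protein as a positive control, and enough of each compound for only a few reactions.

I must switch to a template with one A, G or T, withholding its partner, before spending any compound. With the other dNTPs at 200 µM, uninhibited Pol ε already passes C about as often as the dead enzyme, largely through A insertion. Even a perfect exonuclease inhibitor could therefore score as inactive. New flanking bases or 80 µM dNTPs are unlikely to rescue the comparison.

Because other groups' findings are inconsistent, I will first try both proteins in solvent on all four bases and choose a clear, repeatable gap. I will match their polymerase activities, supply 200 µM of each remaining nucleotide and keep DNA in several-hundredfold excess. Samples taken each minute for four minutes at 37 °C will give bypass as 100 × full-length / (full-length + stalled), excluding free primer. I can average these if the ratio is constant while product grows and primer stays plentiful.

Compounds that push bypass toward the dead control will then be checked for normal synthesis with four dNTPs and reduced mismatch excision without dNTPs.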